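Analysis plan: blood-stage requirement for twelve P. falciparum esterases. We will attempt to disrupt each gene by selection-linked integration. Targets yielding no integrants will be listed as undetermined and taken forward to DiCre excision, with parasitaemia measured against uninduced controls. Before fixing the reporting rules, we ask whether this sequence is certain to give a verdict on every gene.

A tally made straight after selection would risk overcounting essential esterases, since dispensable genes can resist disruption repeatedly. Excision can resolve these cases, but a verdict is not guaranteed, because inactivation must first be demonstrated. We will therefore confirm excision by PCR, check protein loss where detectable, and measure growth over four cycles. Verified knockouts that keep multiplying will be scored dispensable under our culture conditions. Those that stop, ideally in independent clones, will be scored essential. Any gene lacking verified inactivation will be published as undetermined.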